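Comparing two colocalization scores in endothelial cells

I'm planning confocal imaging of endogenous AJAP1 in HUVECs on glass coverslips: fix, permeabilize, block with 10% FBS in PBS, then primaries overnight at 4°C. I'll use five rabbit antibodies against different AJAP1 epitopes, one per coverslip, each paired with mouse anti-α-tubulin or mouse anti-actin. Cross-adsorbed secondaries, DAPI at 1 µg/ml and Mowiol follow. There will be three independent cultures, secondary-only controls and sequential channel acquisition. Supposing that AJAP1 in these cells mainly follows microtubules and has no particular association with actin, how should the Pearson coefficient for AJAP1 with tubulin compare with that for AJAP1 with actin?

I'm picturing the cell between incubator and microscope. Its microtubules turn over within minutes and depolymerize in the cold, so would a night at 4°C erase the pattern? No, because by then the cell is fixed and its filaments are immobilized. The vulnerable period is just before fixation. It would take minutes in cold buffer to lose much of the network, and nothing in this plan calls for that. A quick warm rinse and prompt fixation should preserve it, and the tubulin channel will show whether they did.

Next I wonder about shared geometry. A spread HUVEC is thick near the nucleus and very thin at its edges, so unrelated cytoplasmic signals brighten together, and empty background adds further correlation. Actin could therefore score above zero without any association. To erase the difference, though, that broad gradient would have to overwhelm the filament pattern. These flat cells have well-resolved peripheral microtubules, largely distinct from stress fibres and cortical actin, so I think that is unlikely in confocal sections. Sequential acquisition and cross-adsorbed secondaries leave little room for channel crosstalk.

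I'd expect the Pearson coefficient to be clearly higher for AJAP1 with tubulin than with actin. The tubulin value should be positive but short of 1, since AJAP1 needn't coat every microtubule evenly, while the actin value should be near zero or modestly positive. I'd calculate both within cell outlines on single optical sections and compare them antibody by antibody, expecting the same ordering for each one that detects AJAP1 well.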